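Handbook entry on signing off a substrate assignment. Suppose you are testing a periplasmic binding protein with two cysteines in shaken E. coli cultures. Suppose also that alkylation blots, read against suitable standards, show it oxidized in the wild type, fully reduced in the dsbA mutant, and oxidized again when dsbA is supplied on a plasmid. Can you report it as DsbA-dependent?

1. Look for oxidized protein in the mutant lane. Aeration keeps some substrates substantially oxidized without DsbA, so a modest shift would call for growing both strains in completely full tubes too.

2. Note that this target is fully reduced. No leftover oxidation conceals the effect, and limiting oxygen could not reduce it further.

3. Check the complemented lane, because restored oxidation ties the defect to the loss of dsbA.

4. Report the protein as DsbA-dependent on the strength of the shaken cultures.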